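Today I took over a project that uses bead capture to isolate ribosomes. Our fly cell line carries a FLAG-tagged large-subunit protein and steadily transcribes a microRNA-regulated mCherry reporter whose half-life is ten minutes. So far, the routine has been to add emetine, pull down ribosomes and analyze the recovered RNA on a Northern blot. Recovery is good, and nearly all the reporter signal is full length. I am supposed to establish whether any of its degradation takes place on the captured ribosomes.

The beads collect ribosomes on new messages as readily as those on decaying ones. While transcription continues, intact RNA will dominate the eluate just as it would a gradient, and scaling up the capture will not improve the ratio.

What I should change is the treatment before lysis. I will give 5 µg/mL actinomycin D for ten minutes, matching the half-life, so the existing messages start decaying with no replacements arriving. Leaving that drug in, I will add 100 µg/mL emetine for another ten minutes and then do the pulldown. Losing about half the intact RNA during the first interval is an acceptable price.

I want to see shorter captured species with a 3′ coding probe that a 5′ probe misses. Untagged cells will reveal background binding, and a mutated microRNA site should give far fewer fragments.

I have no validation of this schedule for beads, so I will compare zero, five and ten minutes of shutoff and check on a gradient that polysomes are undisturbed. Any enriched fragments can tell me where decay occurs, but their amount will not give its rate.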